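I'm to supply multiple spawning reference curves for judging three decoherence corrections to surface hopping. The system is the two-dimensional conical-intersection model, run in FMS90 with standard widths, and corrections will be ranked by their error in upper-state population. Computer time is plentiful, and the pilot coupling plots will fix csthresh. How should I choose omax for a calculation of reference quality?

My instinct with a reference is to turn every control to its most permissive end. That presumes each has such an end. A value that candidates must exceed at one stage and stay beneath at another has none, because whatever I concede in one place I demand in the other.

If I took omax to 0.9 to allow a denser basis, I'd also be insisting that children nearly coincide with their parents. Useful ones would be refused, and my reference would hold population upstairs too long. I might then award first place to whichever correction most underestimates the decay.

I need to treat omax as both things it is: a floor on parent-child overlap at spawning, and a ceiling on overlap with existing functions after back-propagation. Near 0.1 the ceiling slows transfer too. Experience puts the working range at 0.4–0.6, so I'll produce the curves at 0.5 and repeat at both edges with identical initial conditions. Agreement will show only stability. Since two dimensions make exact quantum dynamics affordable, I'll spend the spare time checking the 0.5 curves against that.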